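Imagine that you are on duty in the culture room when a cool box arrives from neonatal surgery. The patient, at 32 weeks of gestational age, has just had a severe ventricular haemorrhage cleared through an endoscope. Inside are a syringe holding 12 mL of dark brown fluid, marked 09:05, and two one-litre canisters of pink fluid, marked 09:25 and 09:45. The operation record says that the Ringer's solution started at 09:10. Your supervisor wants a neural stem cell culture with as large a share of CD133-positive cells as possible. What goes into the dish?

The times give you the answer. Only the syringe was filled before irrigation, so you culture that and add nothing from the canisters.

You might reason that flushing dislodges fresh stem cells, or that stem cell medium will select the right cells whatever you start with. Yet three passages later, you should expect about six cells in ten to carry CD133 if you began with undiluted fluid, and fewer than half as many if you began with washings. Perhaps cells shed from the torn germinal zone collect in the standing fluid and leave with the first draw, although that explanation is untested.

So spin those 12 mL at 370 × g for 10 minutes. Plate the pellet, red cells included, on Matrigel in neural stem cell medium with EGF, FGF2 and LIF, and feed it after a day or two.

The canisters do hold some stem-like cells, and you may grow them separately. Since this guidance has a narrow base, measuring CD133 in both cultures at passage 3 is a worthwhile check.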